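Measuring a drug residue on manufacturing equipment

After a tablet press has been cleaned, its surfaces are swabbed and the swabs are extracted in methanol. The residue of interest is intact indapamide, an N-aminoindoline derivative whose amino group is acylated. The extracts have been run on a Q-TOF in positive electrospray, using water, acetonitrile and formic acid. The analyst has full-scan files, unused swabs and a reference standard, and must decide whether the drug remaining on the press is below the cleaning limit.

An extracted ion chromatogram shows only the ions that fall inside its mass window, so the window must match the form in which the analyte reaches the detector. For most amines and amides, that form is [M+H]⁺. Easily oxidised amines can be an exception. A free N-aminoindoline, such as indapamide impurity C, may lose two hydrogens and appear mainly 2.01565 Da lower, leaving little signal at the expected mass.

The analyte on these swabs, however, has an acylated amino group. Intact indapamide is measured normally as the protonated molecule, and the ordinary procedure applies.

1. Calculate [M+H]⁺ by adding 1.00728 to the neutral monoisotopic mass. For indapamide, this gives m/z 366.0674.

2. Inject a fresh standard in full scan at low collision energy. Confirm the ion, and record its retention time and mass error.

3. Extract that mass from every file. Begin with a window of ±0.003 Da and adjust it to the accuracy that the instrument achieves.

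4. Process blank swabs to check for interference. Swab surfaces spiked with known amounts to measure recovery.

5. Prepare calibrants in blank swab extract, covering the cleaning limit. Confirm that the signal-to-noise ratio is adequate and reproducible below that limit, and use repeated control injections to check for drift.

6. Identify sample peaks by both accurate mass and retention time. Calculate the residue per swabbed area, allow for recovery, and compare the result with the limit.

There is no reason to move the window down by two hydrogens. Provided that the controls pass, an empty trace at 366.0674 means that indapamide is below the detection limit. The choice of ion would need reconsidering if the task were widened to include the free aminoindoline released by hydrolysis.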